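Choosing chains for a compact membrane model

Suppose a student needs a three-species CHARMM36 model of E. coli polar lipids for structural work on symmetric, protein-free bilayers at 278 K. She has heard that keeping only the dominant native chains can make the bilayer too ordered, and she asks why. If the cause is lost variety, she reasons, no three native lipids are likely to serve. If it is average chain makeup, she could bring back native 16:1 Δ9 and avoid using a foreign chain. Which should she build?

The cause has not been settled. Either explanation is possible, so restoring 16:1 Δ9 remains an untested option. What is known is that a double bond or cyclopropane at position 11 packs chains more tightly than one at position 9. In CHARMM36, replacing 18:1 Δ11 with non-native oleoyl, 18:1 Δ9, brings an over-ordered reduction close to the full mixture's structure.

She can therefore choose without knowing the cause. She should first build the native reduction with about 37% saturated chains, even if one species has none. Giving every sn-1 position palmitoyl would force 50%, enough for partial gelling near her temperature, even with oleoyl.

Laboratories disagree about the excess order, so she should run replicates of her reduction and the full mixture at 278 K, comparing area, thickness and tail order. If they match, she keeps the native chains. If the reduction is too ordered, oleoyl is her choice to try. She should adopt it if the properties she needs then match, and otherwise simulate the full mixture.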